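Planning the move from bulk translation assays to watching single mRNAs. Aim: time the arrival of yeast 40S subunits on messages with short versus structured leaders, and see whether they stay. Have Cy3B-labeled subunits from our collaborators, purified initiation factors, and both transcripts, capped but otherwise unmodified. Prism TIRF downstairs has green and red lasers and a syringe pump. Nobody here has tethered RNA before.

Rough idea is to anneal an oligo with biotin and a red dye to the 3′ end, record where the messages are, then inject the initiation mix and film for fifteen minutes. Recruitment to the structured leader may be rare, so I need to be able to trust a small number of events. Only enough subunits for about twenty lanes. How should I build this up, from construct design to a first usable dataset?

I'll keep the oligo tether and get everything working without subunits first.

1. I'll order a 25 to 30 nucleotide biotin/Cy5 oligo against a shared, unstructured 3′ region, adding a common tail only if necessary. After annealing with twofold excess RNA by cooling from 65 °C without magnesium, I'll refold, remove free oligo, which would mimic empty messages, and check by native gel and bulk translation.

2. On PEG/biotin-PEG quartz with streptavidin, I'll start at 20 to 50 pM RNA, aiming for a few hundred separated spots. Omitting streptavidin should leave almost none. Dye injections will give me the dead time.

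3. Four lanes go to pilots, starting near 10 nM 40S preassembled with eIF1, eIF1A and ternary complex, plus eIF3, eIF5, the eIF4 factors, ATP and GTP. I'll test the oxygen scavenger and Trolox in bulk first.

4. I'll film from before injection at one or two frames per second, mapping red before and after, with beads for drift.

5. Six lanes cover oligo-only, no-ATP and altered-power controls, the last separating bleaching from departure. Eight give four same-day pairs of short and structured leaders, leaving two spare.

I'll run oligo-only early, since a mapping dye can attract another label and mimic recruitment. This pair may be fine, but if it sticks, I'll change the dye or put it beyond a short duplex restriction site and cut it off after mapping, since bleached dye stays attached.

I'll trust rare recruitment only if it reproducibly exceeds both oligo-only and empty positions, keeping never-bound messages in the analysis. Otherwise, I'll report an upper limit.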